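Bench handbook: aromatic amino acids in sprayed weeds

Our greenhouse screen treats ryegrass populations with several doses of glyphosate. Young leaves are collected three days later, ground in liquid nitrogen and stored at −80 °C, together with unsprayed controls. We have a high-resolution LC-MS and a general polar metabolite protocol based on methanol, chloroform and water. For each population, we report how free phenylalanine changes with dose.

Replace the water in the general protocol with pH 10 buffer. Glyphosate can raise arogenate, and even slight acidity turns that compound into phenylalanine. Sprayed leaves may then read too high, which could conceal a decline. Good recovery of spiked phenylalanine does not exclude this.

1. Keep 30–40 mg of powder on ice for an hour in 400 µL of methanol:chloroform (2:1) containing 25 µM norvaline. The cold limits reactions, and norvaline tracks handling losses.
2. Spin for 5 minutes at 20,000 × g and 4 °C to remove debris.
3. Combine 175 µL of supernatant with 75 µL of chloroform and **135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10**. This matters most, because it cuts conversion from about half to a few percent.
4. Vortex for 5 minutes and repeat the spin to separate the phases. Freeze-dry up to 250 µL of the upper layer, which holds the amino acids.
5. Take up the residue in 100 µL of 80% methanol containing 1 mM NaOH, so that arogenate stays protected while awaiting injection.
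6. Run zwitterionic HILIC with an acetonitrile/water gradient, 5 mM ammonium acetate and 0.2% acetic acid. Separation is essential because the spectrometer also converts arogenate, giving a second peak at m/z 164.071 in negative mode.
7. Assign phenylalanine by the retention time of its standard, since both peaks fragment alike. Use the later peak to follow arogenate.
8. Process a second aliquot with water and no NaOH, because the size of the bias in ryegrass is uncertain. More phenylalanine together with less arogenate indicates conversion. Expect little difference where arogenate is scarce relative to phenylalanine.

Report dose responses from the alkaline extracts. If absolute arogenate amounts are needed, include 10 µM ¹⁵N-arogenate in step 1 and correct by its recovery, because norvaline would understate the loss.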